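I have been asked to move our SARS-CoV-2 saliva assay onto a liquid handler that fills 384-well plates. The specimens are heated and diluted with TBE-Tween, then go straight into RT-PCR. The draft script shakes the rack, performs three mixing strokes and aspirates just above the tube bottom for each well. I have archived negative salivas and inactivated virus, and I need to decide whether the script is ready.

Those defaults would deliver sediment to the wells. Without extraction, that material can delay Ct and turn positives negative, probably through inhibition.

After the 30 minutes at 95 °C and cooling, I will mix in one volume of 2× TBE-Tween. Then I will program a pause of at least five minutes, with the rack upright and still at room temperature. I will delete all later shaking and mixing strokes and raise the tips so they take 5 µL of supernatant for each 15 µL of master mix. A jolted rack restarts the timer.

Not every lab sees the same benefit, and my robot is untested. I will spike a few dozen separate salivas before heating, at about a million copies per mL, and compare detection and Ct under both scripts in replicate.

Even the better script may miss virus in samples with normal RNase P, so the software must not label those free of inhibition. I will check doubtful specimens with a spiked aliquot and send failed spikes or suspected infections for extraction or swabbing.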